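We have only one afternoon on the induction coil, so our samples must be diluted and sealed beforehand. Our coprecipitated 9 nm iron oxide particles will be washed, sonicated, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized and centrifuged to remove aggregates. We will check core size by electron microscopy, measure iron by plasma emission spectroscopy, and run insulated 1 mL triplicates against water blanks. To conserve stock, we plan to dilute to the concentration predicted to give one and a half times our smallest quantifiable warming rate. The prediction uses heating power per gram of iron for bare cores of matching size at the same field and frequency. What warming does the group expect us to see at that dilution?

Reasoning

The nominal answer is one and a half times the quantification limit, but losing just a third of the predicted heating would erase that margin. Insulation and water blanks deal adequately with heat loss and coil warming. A coating could slow particle rotation, but 9 nm cores heat mainly through internal reversal of their magnetic moments, so that hardly matters.

The bare-core figure also requires that all the measured iron be in intact magnetic particles. Warm citric acid both chelates iron and dissolves its oxides. Here, 1.5 g supplies about 7.8 millimoles against 13 millimoles of iron per gram of magnetite, whereas covering the surface takes only around half a millimole. The excess could dissolve a substantial fraction before neutralization, depending on contact time.

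Centrifuging out aggregates leaves soluble iron citrate with the particles. Plasma emission counts that iron, although it produces essentially no heat, and microscopy of the cores will not reveal it. Diluting by total iron would then put too little magnetic material in each vial.

Etching also shrinks the cores. At this size, heating per gram scales roughly with core volume times relaxation time, and both fall as diameter decreases. If a fifth of the iron dissolved, diameter would drop only to about 8.4 nm, which is easily overlooked in a broad coprecipitated distribution. Yet four fifths of the iron heating at no more than four fifths of the efficiency gives at most 64 percent of the prediction, already below the limit. Matching the reference to the size after treatment would correct only the shrinkage.

The likeliest outcome is warming too weak to quantify, possibly indistinguishable from the blanks. A shortfall is quite likely, although its size is uncertain. Before sealing, remove dissolved iron by ultrafiltration and measure iron in the retained particles, then make one triplicate as concentrated as the stock allows.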